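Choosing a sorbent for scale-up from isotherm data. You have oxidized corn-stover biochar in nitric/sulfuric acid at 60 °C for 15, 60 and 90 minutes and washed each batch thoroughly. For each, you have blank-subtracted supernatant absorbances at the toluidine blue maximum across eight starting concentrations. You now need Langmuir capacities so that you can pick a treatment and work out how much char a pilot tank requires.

Validate the residual concentrations before fitting anything. Uptake is q = (C0 − Cf)V/m, where C0 and Cf are the control and residual concentrations, V is volume and m is char mass. An underestimated Cf corrupts both isotherm axes and could leave your tank short of sorbent.

The longer treatments are the main concern. Harshly oxidized char can keep shedding brown material after washing. This seems to bind dissolved dye, moving the band some 35 nm toward the red and making uptake look greater. Your blanks contained no dye, so they cannot account for this.

For every batch, prepare dye-free leachate under assay conditions. Subtract its full spectrum from those of the test supernatants, and compare peak position and shape with dye-only controls. Also check that known dye additions to leachate respond like buffer standards.

Fit only the batches that agree within replicate scatter. For the others, report the leaching and shift, and give no capacity, rank or tank dose. Switching to the new maximum is unsafe because bound dye may absorb differently. Those batches need a separately validated measurement, such as extraction of dye from the solid.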